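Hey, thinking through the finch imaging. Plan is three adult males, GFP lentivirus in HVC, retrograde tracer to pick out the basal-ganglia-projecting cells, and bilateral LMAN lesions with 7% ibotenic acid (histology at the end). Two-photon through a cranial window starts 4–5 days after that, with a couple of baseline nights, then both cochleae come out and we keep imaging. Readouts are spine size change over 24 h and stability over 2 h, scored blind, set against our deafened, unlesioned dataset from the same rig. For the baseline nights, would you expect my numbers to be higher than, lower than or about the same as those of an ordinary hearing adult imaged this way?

On the baseline nights your birds can still hear, so the only real difference from an ordinary imaged adult is the lesion. Could that injury itself unsettle HVC spines? It would need to reach HVC, remove a major input or target of those cells, or substantially change singing. LMAN is several millimetres away, well beyond the usual spread of a focal ibotenic acid injection. It projects to RA and Area X, with no substantial direct projection to HVC, and the cells you're imaging don't project to it, so they lose neither a direct input nor their target. Your histology will show whether neighbouring MMAN and Area X were spared.

Adults also keep singing their stereotyped song after LMAN lesions, and 4–5 days allows the acute excitation to pass. Any effects of the virus, tracer and window are shared with other birds imaged this way.

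I'd expect your baseline numbers to be about the same as an ordinary hearing adult's, with little net change in spine size over 24 h and the great majority of spines stable over 2 h.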